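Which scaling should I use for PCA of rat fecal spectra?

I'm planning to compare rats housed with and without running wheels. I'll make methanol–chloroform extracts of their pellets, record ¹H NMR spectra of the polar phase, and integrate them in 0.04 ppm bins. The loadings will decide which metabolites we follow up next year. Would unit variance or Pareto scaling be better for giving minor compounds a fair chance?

Best answer: Change the preparation before choosing a scaling. These extracts of rat feces have a broad background, mostly at 1–5 ppm, that differs from sample to sample. Binning counts it as metabolite signal, and both scalings give extra weight to the weak bins it affects most. Your loadings could send you after compounds that never changed.

Make fecal water and ultrafilter it. This leaves little or no background and avoids the lower concentrations that methanol–chloroform extraction gives. Clear the glycerol from each 3 kDa filter with ten 500 μL water washes, each for 5 minutes at 14,000 × g. Then spin 350 μL of sample at that force for 30 minutes at 4 °C and measure the filtrate. Membranes may retain metabolites, so spike before filtering to measure recovery if you later need absolute concentrations.

Subtracting the baseline in software is a fallback, provided your candidates hold up at neighboring window widths and in filtered aliquots. Since you haven't prepared anything yet, filter both groups throughout, then start with Pareto scaling.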